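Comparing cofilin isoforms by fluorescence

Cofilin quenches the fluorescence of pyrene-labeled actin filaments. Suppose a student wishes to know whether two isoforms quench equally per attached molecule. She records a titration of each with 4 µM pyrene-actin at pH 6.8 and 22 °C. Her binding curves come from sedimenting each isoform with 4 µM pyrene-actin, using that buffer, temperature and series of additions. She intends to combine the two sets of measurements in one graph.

Convert every addition to occupancy using that isoform's own binding data. Occupancy, v, is the moles of cofilin bound per mole of filamentous actin, and using it separates how much protein attaches from what it does once attached.

This conversion becomes doubtful when binding constants are borrowed from a different actin concentration. Apparent Kd and Bmax can shift for one protein while holding for a close relative, and a depletion correction cannot stand in for measuring them again. Here, however, both isoforms were sedimented at the 4 µM used in the fluorimeter, with the other conditions and the range unchanged. The student's curves apply directly, and her plan is sound.

She should calculate fractional quenching as Q = 1 − F/F0, where F0 is the fluorescence of actin alone, and plot Q against v. The initial slope gives the quenching per bound molecule at low coverage. She then compares the slopes with their uncertainties and reports maximal quenching separately, since equal plateaus need not imply equal slopes.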